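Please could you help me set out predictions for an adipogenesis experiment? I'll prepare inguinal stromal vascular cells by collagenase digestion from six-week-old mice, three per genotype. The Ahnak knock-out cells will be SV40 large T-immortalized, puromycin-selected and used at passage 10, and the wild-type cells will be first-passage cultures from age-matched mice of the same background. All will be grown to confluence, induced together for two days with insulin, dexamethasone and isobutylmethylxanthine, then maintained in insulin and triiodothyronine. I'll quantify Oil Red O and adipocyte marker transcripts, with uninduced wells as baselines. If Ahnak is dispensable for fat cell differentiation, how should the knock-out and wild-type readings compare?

If Ahnak is dispensable, you would expect similar Oil Red O staining and marker induction in both genotypes. However, only the knock-out cells carry large T and have undergone selection and ten passages. Large T inactivates Rb and p53 and can impede the growth arrest and transcriptional programme of adipogenesis, while passaging often erodes differentiation capacity. Some immortalized lines differentiate well, but uninduced wells cannot correct for this imbalance.

The knock-out cells will therefore probably show less lipid and lower Pparg, Fabp4 and Adipoq induction even if Ahnak is irrelevant. Compare first-passage cells from both genotypes, or immortalize and passage both identically, before attributing any deficit to Ahnak.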